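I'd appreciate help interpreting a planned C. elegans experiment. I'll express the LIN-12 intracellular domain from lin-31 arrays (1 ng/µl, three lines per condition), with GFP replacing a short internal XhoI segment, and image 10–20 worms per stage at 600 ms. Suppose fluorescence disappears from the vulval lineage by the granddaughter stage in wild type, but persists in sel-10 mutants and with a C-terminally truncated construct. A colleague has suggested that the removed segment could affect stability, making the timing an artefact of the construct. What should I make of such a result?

I can see how replacing a segment with GFP might alter stability, but the same replacement is present in the wild type, the sel-10 mutants and the truncated construct. If it simply made the protein unstable, I would expect loss in all three. To explain this pattern, it would have to create a new degradation signal that needs both SEL-10 and the native C-terminus. That seems unlikely when the Notch C-terminal PEST region is already the expected target of this ligase. A modest change in half-life is possible, but would shift the timing without changing the comparison.

I also wonder whether the signal merely fades as expression declines and cells divide. Two divisions take roughly four hours and cut the amount per cell about fourfold, which could matter with a weak array. However, the persistent conditions undergo comparable divisions with the same promoter and exposure, and three lines each make an array peculiarity unlikely.

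I would read the result as good evidence that the LIN-12 intracellular domain is turned over in the vulval lineage through SEL-10 and its C-terminal region. I would report the granddaughter stage as the point when this reporter becomes undetectable, without claiming identical timing for endogenous LIN-12.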